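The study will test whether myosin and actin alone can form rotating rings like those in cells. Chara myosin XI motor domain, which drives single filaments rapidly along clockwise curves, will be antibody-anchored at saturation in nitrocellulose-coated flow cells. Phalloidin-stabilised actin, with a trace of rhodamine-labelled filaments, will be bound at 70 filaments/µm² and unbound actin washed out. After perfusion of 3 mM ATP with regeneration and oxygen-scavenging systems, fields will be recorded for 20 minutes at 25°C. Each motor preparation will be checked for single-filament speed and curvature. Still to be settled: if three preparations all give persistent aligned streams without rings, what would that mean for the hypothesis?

Three ringless preparations would invite the conclusion that rings require another cellular component. That inference depends on the assay having given actin and myosin a fair opportunity. Inactive or poorly anchored motors are an unlikely explanation, because each preparation is checked for speed and curvature, and persistent streaming itself demonstrates activity. ATP exhaustion and photodamage are similarly unconvincing with regeneration, oxygen scavenging and continued movement.

Observation time is less easily dismissed. A fast Chara motor will carry filaments many millimetres in 20 minutes, enough for many circuits of a cell-sized ring and a great many collisions. Collective patterns can mature more slowly than individual filaments move, however, so streams that are still bending or rearranging at the end could be intermediates.

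The strongest concern is the single surface density. At 70 filaments/µm², filaments only 2 µm long and about 8 nm wide would have a combined footprint comparable to the whole surface. Each leading tip would therefore meet neighbours almost continuously. Some contact is needed to gather filaments into a ring, but heavy crowding can repeatedly steer a curving tip back into line and leave no open space into which a stream can turn and close. The same two proteins could thus produce rings at an intermediate density and aligned streams at a higher one. The curvature check would miss this because it uses isolated filaments, and three preparations would simply reproduce the same crowding. Suppression at this loading is a credible risk, although its onset cannot be calculated from the stated conditions.

Persistent streams would therefore show, with good confidence, that these components generate collective alignment, while providing only weak evidence against their sufficiency for rings. The study will include a descending actin series, from the planned loading to a few filaments per square micrometre, and will revisit the fields at about an hour. Only an absence of rings across that range will count substantially against the hypothesis for this surface-anchored motor domain.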